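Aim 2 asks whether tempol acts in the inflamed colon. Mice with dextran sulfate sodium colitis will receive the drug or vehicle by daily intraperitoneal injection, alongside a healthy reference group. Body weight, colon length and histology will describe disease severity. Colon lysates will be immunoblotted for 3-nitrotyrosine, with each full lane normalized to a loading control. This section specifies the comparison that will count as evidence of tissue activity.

The conventional comparison would use colons taken the day after treatment ends. In inflamed skin, however, nitration recovers between tempol doses despite therapeutic benefit, and colon may behave likewise.

Our primary contrast will therefore be tempol versus vehicle at a fixed early interval, provisionally 30 minutes after injection, provided that colitis raises the signal. Because this timing is unverified in colon, a pilot will sample at 30 minutes, 4 hours and immediately before the next dose. The 24-hour contrast will assess persistence only, and a null result there will not count as inactivity.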